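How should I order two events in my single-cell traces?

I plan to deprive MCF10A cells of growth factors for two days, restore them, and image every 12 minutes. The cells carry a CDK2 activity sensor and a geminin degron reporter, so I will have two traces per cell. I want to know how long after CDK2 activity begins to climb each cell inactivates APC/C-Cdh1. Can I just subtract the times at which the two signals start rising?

Best answer: Traces like your geminin one arise because the cell makes the reporter continuously, while APC/C-Cdh1 marks it for destruction. When the ligase switches off, the protein survives and fluorescence climbs. The upturn therefore marks the very event you are asking about.

People get into trouble when they use that upturn to time DNA synthesis. In the first cycle after mitogen starvation, MCF10A cells show detectable median EdU incorporation only about an hour after reporter onset, whereas the two roughly coincide in cycling cells. Someone timing replication in your cultures would need to check the reporter against an EdU pulse.

Your interval ends at APC/C-Cdh1 inactivation, though, and onset marks that whenever synthesis begins. Adding an hour would only inflate your answer.

So track each cell, call the CDK2 rise by one fixed rule and geminin onset by another, and subtract the first time from the second. Plot the distribution for each replicate, and report it, uncorrected, as the time from CDK2 activation to APC/C-Cdh1 inactivation.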